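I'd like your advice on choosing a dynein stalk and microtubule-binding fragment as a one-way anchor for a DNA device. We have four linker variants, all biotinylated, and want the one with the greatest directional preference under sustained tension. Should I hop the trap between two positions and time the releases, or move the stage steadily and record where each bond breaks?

The options differ in how suddenly the force arrives. A bond's survival can depend on its loading history, so a selection made with jerks may reward behaviour that vanishes under a gentle pull.

With this fragment, trap hops speed forward release and produce an asymmetry that slow loading doesn't show, possibly because the initial spike alters the bond. You could pick a winner that has no preferred direction in your device.

Move the stage, and credit a variant with asymmetry only if it appears under slow ramps. Set stiffness times speed to 5–6 pN/s, sweep both ways, and keep attachments that begin unloaded. Compare forward and backward rupture forces for each variant. Since all four may prove symmetric, include the complete motor domain without nucleotide as a positive control, expecting roughly 1.6 pN forward and 2.7 pN backward.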